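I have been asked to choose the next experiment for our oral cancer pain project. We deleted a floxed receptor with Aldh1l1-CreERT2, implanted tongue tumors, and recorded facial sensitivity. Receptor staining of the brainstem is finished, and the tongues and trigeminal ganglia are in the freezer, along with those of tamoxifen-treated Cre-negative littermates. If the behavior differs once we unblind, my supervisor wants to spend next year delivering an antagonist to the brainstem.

That plan depends on where we removed the receptor. Brainstem staining cannot tell me whether we also removed it beside the tumor. Tongue Schwann cells can express Aldh1l1, and this line can reduce a floxed protein in tongue nerves. If those cells make our receptor, I should expect less of it there, and we could spend a year treating the wrong site.

First, I will stain the stored tongues for Aldh1l1 and S100. If we can get induced reporter mice with tumors, I will also count reporter-positive cells among SOX10-positive nerve cells, since endogenous Aldh1l1 does not prove that the transgene works.

Second, I need to know which cells supply the receptor signal. The fraction left should be roughly 1 − f × r × (1 − 2^(−t/h)), with f the Schwann cell share, r the fraction losing both alleles, t the time since deletion and h the half-life. Axons and vessels will keep their receptor, so a partial drop would fit real deletion.

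Third, I will draw regions on the S100 channel, which keeps depleted bundles in the analysis. I will subtract background, average within each mouse, and compare with the Cre-negative littermates.

Fourth, if the nerves look unchanged, I will confirm brain induction and run PCR for the recombined allele in nerve before calling them spared. Stable protein could hide deletion. The precedent is only one protein stained in tongue, so I cannot assume an effect size.

Finally, I will list astrocytes, trigeminal satellite glia and Schwann cells as candidates for any behavioral effect, with liver also in mind. My recommendation is to separate them with local brainstem deletion or a second driver before we commit the year.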